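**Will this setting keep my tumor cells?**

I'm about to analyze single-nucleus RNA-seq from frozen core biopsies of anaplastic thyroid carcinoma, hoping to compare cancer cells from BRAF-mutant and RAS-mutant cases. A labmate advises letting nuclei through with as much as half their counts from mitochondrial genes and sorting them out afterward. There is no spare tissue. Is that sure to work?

Yes, for keeping the high-mitochondrial cluster. That cluster dominates some anaplastic thyroid tumors, and the standard 5% rule throws it away, along with epithelial-derived nuclei that are likely malignant and may be hard to find elsewhere. A 50% ceiling retains it. Whether a somewhat tighter one would serve equally well hasn't been tested.

Use biopsies with RIN of at least 7, clean up ambient RNA and doublets, and keep your existing gene and UMI limits. After filtering at 50%, regress mitochondrial percentage in SCTransform and cluster. Don't be surprised if those nuclei still group together.

The sorting afterward matters, because the group also contains microenvironment cells. Recluster it separately and use a panel of markers for each lineage. Thyroglobulin can come from background RNA, and a fibroblast-like profile can belong to an anaplastic cell. Delete a subcluster only when it combines low gene counts, scant intronic reads and no identifiable lineage.

Take your labmate's advice, and use the same ceiling for both genotypes.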